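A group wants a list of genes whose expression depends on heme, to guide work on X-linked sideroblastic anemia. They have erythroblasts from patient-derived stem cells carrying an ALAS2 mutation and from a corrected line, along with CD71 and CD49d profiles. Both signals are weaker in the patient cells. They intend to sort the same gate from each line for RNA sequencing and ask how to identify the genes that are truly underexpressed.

Start with what produces each signal. Schematically, marker level = normal level at that stage + shift caused by the defect.

Reading stage from a marker assumes that the shift is zero. In heme-deficient, iron-loaded cells it can be negative for both CD71 and CD49d, enough to make younger cells appear older. Agreement between them therefore confirms nothing, and replicates repeat the error. The evidence comes from one cell line and provides no correction factor.

Stage must consequently come from another measurement. Score May-Grünwald-Giemsa cytospins blind for nuclear condensation and size. Check the resulting direction by differentiating with 1 mm 5-aminolevulinic acid stock diluted to a final concentration of 1 millimolar, looking for more heme, more mature forms and fewer ring sideroblasts.

Next, observed expression difference = effect of the defect + effect of unequal stage.

A shared gate may pair young patient cells with older controls, making late genes appear heme-dependent. Instead, harvest corrected cells earlier, when their morphology is no more mature than the patient cells'. For genes that rise with maturation, a remaining deficit is unlikely to reflect delay alone. Repeat this control in every validation assay.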